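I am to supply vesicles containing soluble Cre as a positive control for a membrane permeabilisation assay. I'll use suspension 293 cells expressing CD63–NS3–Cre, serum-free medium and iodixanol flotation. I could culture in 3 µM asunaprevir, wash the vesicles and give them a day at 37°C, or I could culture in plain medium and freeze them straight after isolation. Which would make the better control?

The first route holds a reaction back in cells and counts on finishing it in purified material. Lifting a block only helps if the reaction can still run in its new surroundings, and that can't be assumed.

For this fusion it doesn't resume. Vesicles made under the inhibitor contain almost only tethered Cre, and up to 72 hours of warming frees no appreciable amount, for reasons unknown. My control would keep its cargo even when punctured, and I'd blame a working assay.

So I'll take the second route. Uninhibited cleavage appears slow enough for some fusion to be sorted before it is cut. I'll harvest at 48 hours, isolate at 4°C and store at −80°C. Before handing over the batch, I'll blot for free Cre and confirm that proteinase K destroys it only when detergent is present.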